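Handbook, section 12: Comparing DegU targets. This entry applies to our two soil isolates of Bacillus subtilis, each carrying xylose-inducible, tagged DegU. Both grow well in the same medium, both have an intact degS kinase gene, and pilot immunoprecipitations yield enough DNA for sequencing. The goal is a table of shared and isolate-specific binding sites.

Most people would first match DegU abundance. However, phosphorylation can differ about fivefold, hiding sites in either isolate.

1. Run replicated ChIP-seq on both at low and fourfold higher xylose, because one dose may not suit both.
2. Measure Phos-tag shifted/(shifted + unshifted) signal at each dose, because unequal phosphorylation may explain absences.
3. Count sites passing identical thresholds in each isolate at either dose as shared, since recovery varies with dose.
4. Compare enrichment sitewise, separating promoters from non-promoters, because peak counts do not measure activity.
5. Check DegU's response in a kinase-deficient mutant, because labs report mixed results.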